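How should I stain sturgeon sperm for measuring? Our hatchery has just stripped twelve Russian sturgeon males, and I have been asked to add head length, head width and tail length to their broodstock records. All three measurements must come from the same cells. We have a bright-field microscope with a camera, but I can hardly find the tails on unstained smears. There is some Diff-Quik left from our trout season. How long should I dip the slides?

Best answer: Most people would take that Diff-Quik and lengthen the dips until tails appeared, but it swells Russian sturgeon sperm heads even after fixation. The standard schedule enlarges heads without showing tails. A minute per solution gives marked swelling and faint tails, while five seconds spares the heads but leaves tails barely visible. Plain eosin has much the same drawback.

Order Spermac, which shows both parts at sizes close to those seen by electron microscopy. Put smears in its fixative for 5 minutes and air-dry at 37 °C for 15 minutes. Give them 1 minute each in A, B and C, washing in tap water after each. Air-dry, photograph at 1000× and measure about 30 cells per male.

Look over a few slides before doing the whole batch. Expect heads around 8 µm long including the acrosome, and tails a little over 50 µm including the midpiece. Heads that are rounded or much wider than 1.5 µm suggest swelling. This advice rests on limited evidence, so that check is worth your time.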